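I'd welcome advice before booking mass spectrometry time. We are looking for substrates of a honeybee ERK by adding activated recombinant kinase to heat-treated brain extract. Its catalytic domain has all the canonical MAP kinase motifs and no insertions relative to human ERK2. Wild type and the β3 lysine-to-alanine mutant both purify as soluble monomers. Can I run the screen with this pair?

Yes, go ahead. I would ask for a wider set of candidate controls if the core had unusual motifs or large added segments, since a lysine mutant can then stay active enough to flatten a screen's contrast. Your enzyme matches ERK2 on both counts, so expect very little activity from the mutant.

Put both proteins through the same activation and cleanup, add equal amounts to replicate portions of extract, and include a buffer-only sample. Rank phosphosites by enrichment with wild type over mutant, then confirm the best candidates using purified proteins.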